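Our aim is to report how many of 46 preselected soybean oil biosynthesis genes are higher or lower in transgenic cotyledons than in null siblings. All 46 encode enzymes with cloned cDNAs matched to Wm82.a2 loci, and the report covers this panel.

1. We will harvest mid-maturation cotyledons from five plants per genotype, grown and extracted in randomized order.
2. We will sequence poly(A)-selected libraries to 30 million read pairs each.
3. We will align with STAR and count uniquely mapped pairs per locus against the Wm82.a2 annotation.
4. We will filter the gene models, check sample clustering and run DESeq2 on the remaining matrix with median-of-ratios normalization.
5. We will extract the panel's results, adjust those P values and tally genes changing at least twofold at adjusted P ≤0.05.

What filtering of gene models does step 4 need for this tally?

The tally concerns 46 loci chosen in advance, so the other gene models can affect it only indirectly. Wm82.a2 will include some fragments, pseudogenes and doubtful predictions, which would worry me if the aim were to count changed genes across the genome. Here every counted gene has a cloned cDNA matched to its locus, so a dubious model has no real route into the total.

Could those models distort the statistics anyway? DESeq2 uses the wider matrix to estimate size factors and the dispersion trend. Median-of-ratios normalization assumes that there is no wholesale shift in one direction, which might fail for an oil pathway responding together. But the outline fits the whole transcriptome before extracting the panel, so tens of thousands of genes supply that baseline. Storage protein transcripts will take a large share of the reads in these cotyledons, yet a median is little affected by a few abundant genes. Nor do the extra models increase the testing burden, because step 5 adjusts only the panel's P values.

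Soybean's duplicated genome makes me pause over unique mapping, since pairs that fit two homeologs equally well will be discarded. Most homeologs differ enough for paired reads to separate them, though, and siblings should lose similar fractions at a given locus. I would expect some loss of power for the closest copies, with little bias in fold change. Removing gene models after counting would not recover those reads in any case.

That leaves low expression. Nearly empty rows contribute little, and dropping them is mostly a convenience. A gene that is silent in one genotype and expressed in the other does belong in the tally, and the usual filter based on group size allows for that, since five expressing plants are enough to retain it.

I am confident that step 4 needs only an ordinary low-count filter, such as at least ten counts in at least five of the ten libraries, with no screening by annotation quality. Exempt the 46 panel genes so that each is accounted for, reporting any without a usable P value as not assessable, and go ahead as outlined.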